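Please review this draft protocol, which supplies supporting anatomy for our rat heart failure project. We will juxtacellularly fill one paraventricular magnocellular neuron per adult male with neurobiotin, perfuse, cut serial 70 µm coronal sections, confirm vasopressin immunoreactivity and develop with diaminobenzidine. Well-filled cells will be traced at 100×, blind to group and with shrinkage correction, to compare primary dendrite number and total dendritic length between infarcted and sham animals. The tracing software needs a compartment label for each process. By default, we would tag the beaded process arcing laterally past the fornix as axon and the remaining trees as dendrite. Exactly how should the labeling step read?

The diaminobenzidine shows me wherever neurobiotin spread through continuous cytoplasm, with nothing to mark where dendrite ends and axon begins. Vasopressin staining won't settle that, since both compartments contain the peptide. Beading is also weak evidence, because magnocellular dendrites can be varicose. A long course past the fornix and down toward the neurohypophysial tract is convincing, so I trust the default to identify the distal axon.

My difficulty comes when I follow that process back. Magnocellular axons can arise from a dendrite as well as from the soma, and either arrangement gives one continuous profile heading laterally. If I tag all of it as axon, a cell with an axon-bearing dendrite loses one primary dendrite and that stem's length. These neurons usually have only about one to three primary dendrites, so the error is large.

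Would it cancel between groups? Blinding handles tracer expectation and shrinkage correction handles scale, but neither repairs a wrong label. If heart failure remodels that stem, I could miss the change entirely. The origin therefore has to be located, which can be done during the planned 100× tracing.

Finding that origin does not finish the job, though I could not tell so from the draft alone. What has been found experimentally is that one vasopressin magnocellular neuron can bear several axon-like processes, arising independently from the soma or proximal dendrites and not all heading for the pituitary. Support for this is limited, so I would not assume it of every cell. Still, calling the remainder dendrite risks counting axon in both endpoints. Tracing the supposed dendrites of the earliest fills to their tips should reveal whether it happens in these rats.

My wording would be: "Assign no label until a process has been followed to its end, and keep searching after finding an axon. Label thick, tapering trees as dendrite, including stems that give rise to axons. Record separately main axons passing the fornix, their collaterals, and independent axon-like processes that extend far at uniform diameter or branch widely into thin beaded strands. Exclude all three from dendrite number and length. Leave short, finely beaded processes unclassified, and give results both including and excluding them."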